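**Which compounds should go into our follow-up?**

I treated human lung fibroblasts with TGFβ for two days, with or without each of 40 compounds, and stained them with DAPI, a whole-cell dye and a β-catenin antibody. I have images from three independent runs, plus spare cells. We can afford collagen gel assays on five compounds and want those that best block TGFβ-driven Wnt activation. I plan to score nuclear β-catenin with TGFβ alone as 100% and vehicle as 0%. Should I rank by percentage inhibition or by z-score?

**Best answer**

Either ranking could give you five "Wnt blockers" for a Wnt response that never happened. TGFβ can increase β-catenin throughout a fibroblast, nucleus included, without turning on canonical transcription. A compound that merely prevents this build-up would top your list. First find out whether there is any activation to block.

1. Stain a plate containing vehicle, TGFβ, secondary-only wells, and APC siRNA beside non-targeting siRNA. Real activation stabilises cytoplasmic protein too, so you need the knockdown to show how large a response to expect.
2. Outline nuclei from DAPI and cells from the whole-cell dye. Subtract the nuclear mask to obtain cytoplasm.
3. Measure mean β-catenin in each compartment, and take each background from secondary-only cells stained and imaged in the same run.
4. For every cell, calculate **(nuclear mean − nuclear background) / (cytoplasmic mean − cytoplasmic background)**. A proportional rise cancels. Leaving background in drags dim cells towards one.
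5. Summarise each condition within each independent run, and compare TGFβ with vehicle, paired by run. Show both intensities alongside the ratio.
6. Where spreading changes, repeat the calculation with a cytoplasmic ring around the nucleus.
7. Confirm with AXIN2 expression or TOP/FOP in matched serum.

If TGFβ raises both nuclear intensity and the ratio, and transcription agrees, shortlist compounds that reverse those changes. The ratio can miss transcriptional inhibitors such as ICG-001, so check AXIN2 before discarding candidates.

If both compartments brighten while the ratio stays level or dips, you have accumulation without nuclear enrichment. Unless transcription says otherwise, choose your five on another basis, such as collagen reduction, and drop the Wnt label.

The evidence for this TGFβ behaviour comes mainly from one cell line at one time point, and labs disagree, so let your own lung cells decide before you spend the budget.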